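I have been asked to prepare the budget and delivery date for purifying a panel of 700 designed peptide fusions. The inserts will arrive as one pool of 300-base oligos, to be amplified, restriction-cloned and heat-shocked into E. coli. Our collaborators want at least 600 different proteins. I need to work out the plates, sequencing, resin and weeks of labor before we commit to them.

My first instinct is to simulate picks from amplicon reads and price everything from there. But that would be pricing the best case. Cloning skews even a balanced pool of same-sized inserts, and I could end up anywhere from ten points to nearly half the panel below that forecast. A contingency for more picking would buy mostly duplicates.

So the first budget item is extra sequencing. I'll scrape many more colonies than we would pick, keep the sibling plates, and sequence the plasmids and amplicon with little added PCR. At matched depth I'll simulate both, dropping unseen designs and allowing for mutants and mixtures. The colony curve gives an approximate pick count for 600 designs, and plates, resin and labor follow from that.

If only the amplicon curve gets there, I'll need time to try pooled fresh ligations and transformations, recheck, and perhaps reorder the scarce designs. Neither fix is known to work, so I'll cost them as attempts. I'll quote the check now and commit to a date once the colony forecast clears 600.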